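If some stimulation works, why shouldn't twice as much work better? Ask the people who grow blood vessels on chips. Feeding one-third medium taken from tumour cultures gives them tumour-like vessels that still carry fluid. At two-thirds, the networks become so distorted that flow is unreliable, probably through overstimulation. The general point is that usable output can rise, turn over and fall while the input goes on climbing.

Now try a prediction in microbiology.

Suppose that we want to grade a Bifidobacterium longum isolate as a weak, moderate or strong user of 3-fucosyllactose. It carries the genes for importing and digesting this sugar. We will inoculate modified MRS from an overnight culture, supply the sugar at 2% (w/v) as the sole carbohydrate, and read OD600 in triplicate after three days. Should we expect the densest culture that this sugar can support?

Notice that we have picked a plentiful dose without looking at anything below it. Wherever a response turns over, such a choice can land on the downward slope, and replicates will simply agree on the low value. For tumour medium, read sugar, and for working vessels, read bacterial yield. We might get a middling density and label a strong user moderate.

I say might, because vessels can tell us nothing about the mechanism in bacteria or the position of a peak. There is a closer warning, however. One B. infantis strain falls short of its best yield by nearly half on 2% 2′-fucosyllactose, for reasons unknown. We cannot borrow that figure as a correction for another strain and sugar.

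So expect growth, but allow that less oligosaccharide could give more cells. Before assigning a grade, run 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% with the same inoculum and medium strength, alongside no-sugar and lactose controls. Collect 72-hour curves in biological triplicate and plot blank-corrected final OD against concentration. Repeat the best condition independently, and report it beside the 2% value, saying whether the grade changes.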